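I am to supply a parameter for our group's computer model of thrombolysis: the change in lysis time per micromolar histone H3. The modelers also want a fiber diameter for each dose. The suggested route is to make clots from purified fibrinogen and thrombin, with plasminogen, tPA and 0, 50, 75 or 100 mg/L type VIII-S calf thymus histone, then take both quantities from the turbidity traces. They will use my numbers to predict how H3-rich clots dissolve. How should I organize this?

The concentration axis matters most, because every prediction will inherit it. Dividing 100 mg/L by 15.3 gives about 6.5 µM, but that holds only for pure H3. Analyzed by tryptic LC-MS/MS, VIII-S is for the most part H4 and H2 variants, and H3 is a lesser ingredient. I would be handing over a mixture's response divided by an H3 dose that was never in the well.

First, I'll examine our lot on 15% SDS-PAGE, with several known loads of purified core histones to estimate each one's share. If H3 isn't resolved, I'll measure it by immunoblot against a standard curve. LC-MS/MS can confirm the identities.

Second, provided other histones are substantial, I'll start with the suggested mass doses and record them as mixed core histones. That range is workable in fibrin, though I need to see whether lysis time responds.

Third, I'll calculate component molarities only from measured shares. The concentration in µM is mass fraction times total mg/L divided by kDa, using 15.3 for H3, 11.3 for H4 and about 14 for H2A or H2B. This corrects the dose, but it doesn't reveal which protein acts, so I can't just rescale the mixture's slope.

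Fourth, I'll run recombinant H3 on the same plates, from zero to about 6.5 µM, including the levels actually present in the mixture. I'll fit lysis time against those concentrations.

Fifth, I'll prepare matching clots without tPA for electron microscopy. In thrombin-clotted purified fibrin, turbidity can climb while diameter falls, so the traces could send the model in the wrong direction. VIII-S can move diameter either way, which also rules out using the images to identify the reagent.

The modelers will get their H3 parameter from the recombinant series and their diameters from micrographs. The VIII-S results will go in a separate table in mg/L.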